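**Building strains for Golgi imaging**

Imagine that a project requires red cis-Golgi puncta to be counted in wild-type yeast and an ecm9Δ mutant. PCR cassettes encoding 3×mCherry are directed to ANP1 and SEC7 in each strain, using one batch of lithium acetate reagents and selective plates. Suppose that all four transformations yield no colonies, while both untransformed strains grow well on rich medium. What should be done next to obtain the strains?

Troubleshoot the transformation itself, beginning with a positive control. Transform wild type with a plasmid known to work, preferably one carrying the same selectable marker, and include a sample without DNA.

A marker-specific problem does exist in ecm9Δ. In the BY4741 background, bulky tags on Anp1 or Mnn9 are hard to obtain, although the evidence consists only of failed constructions. That problem would show as failure of the candidate in the mutant while the other combinations succeed. Here SEC7 fails too, and so does wild type, which accepts tagged Anp1. The blank plates are specific to neither marker nor mutation, so ordinary troubleshooting applies.

1. Check the selection. Confirm that the plates match the cassette's marker and that a strain already carrying that marker grows on them. If it does not, remake the plates.
2. Read the plasmid control. If the plates are sound but the plasmid gives nothing, prepare fresh lithium acetate and polyethylene glycol, denature the carrier DNA, and start from an actively growing culture. Check the heat shock against the laboratory's protocol.
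3. If the plasmid works, examine the cassettes. Run the PCR products on a gel to confirm their size and yield, since tandem repeats can amplify poorly.
4. Verify the primers. Their homology arms must match the intended loci and place the tag in frame, without an intervening stop codon.
5. If selection uses an antibiotic, make sure that the cells receive the protocol's recovery period in nonselective medium before plating.
6. Repeat the four transformations with the corrected procedure. Confirm integration by PCR across the junctions, and inspect the fluorescence.

These plates say nothing about whether the mutant tolerates tagged Anp1, and they give no reason to dissect tetrads or change markers. Keep the present design and get the transformation working.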